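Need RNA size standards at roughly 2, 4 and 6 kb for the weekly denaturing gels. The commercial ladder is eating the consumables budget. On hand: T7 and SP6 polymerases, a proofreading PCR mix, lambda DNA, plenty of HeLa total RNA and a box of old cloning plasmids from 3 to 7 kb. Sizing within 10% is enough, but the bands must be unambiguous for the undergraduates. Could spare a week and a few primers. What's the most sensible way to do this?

I'd transcribe three PCR products from lambda DNA. Its sequence is known, so you can choose exact sizes with just four primers: one forward primer carrying the T7 promoter, and reverse primers 2, 4 and 6 kb downstream. Include a few extra bases before the promoter and start the transcript with two or three Gs. Work within the head and tail genes, in their natural direction.

Confirm that each PCR gives one band, column purify, and transcribe separately, using about 0.5 µg per 20 µL for two hours at 37 °C. Treat with DNase, precipitate with LiCl and check each on a denaturing gel beside your remaining commercial ladder. If one gives extra bands, try 30 °C or another stretch of lambda.

Mix at about 200 ng per band per lane, doubling the 4 kb so students can orient themselves. Freeze single-use aliquots in formamide loading buffer at minus 80. Even 20 µg of each will cover about a year.

If the 6 kb PCR struggles, use any mapped plasmids with T7 or SP6 promoters, cut at the right distance to leave blunt ends or 5′ overhangs. Choose one where the transcript ends before the replication origin, since T7 can stop within pUC-type origins and give an extra band. At 6 kb, that may mean cloning in some lambda DNA. HeLa RNA gives you 18S and 28S at about 1.9 and 5 kb, a useful cross-check and stopgap, though sizing at 6 kb would mean extrapolating.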